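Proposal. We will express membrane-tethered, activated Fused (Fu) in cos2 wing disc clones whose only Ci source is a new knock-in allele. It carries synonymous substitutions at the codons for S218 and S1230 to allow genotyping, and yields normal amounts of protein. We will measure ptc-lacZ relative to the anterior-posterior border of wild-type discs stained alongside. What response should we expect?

Review. Altered expression is the obvious concern with a new allele, but this one makes normal amounts of Ci.

The design does resemble a risky one, in which an edited protein is tested without its usual partner and may respond in the opposite direction. With Cos2 absent, Fu fails to stimulate, and often inhibits, Ci variants missing a cluster of its phosphorylation sites. Although unexplained, that behaviour requires an altered protein. Synonymous substitutions leave both serines, and every other residue, in place.

This is therefore wild-type Ci, which Fu stimulates strongly even without Cos2. Expect the reporter to rise from roughly half the border level to roughly the full level. Proceed with the cos2 clones as proposed, and take the Fu effect as normalised activity with the kinase minus activity without it.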